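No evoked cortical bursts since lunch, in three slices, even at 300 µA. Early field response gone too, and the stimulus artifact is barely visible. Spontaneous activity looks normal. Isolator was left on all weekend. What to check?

The isolator battery is probably flat. A shrunken artifact with normal spontaneous activity suggests that very little current is reaching the slice. Check in this order:

- Replace or recharge the battery, or borrow another isolator. A tired battery can still read normally without a load.
- If that fails, pass 100 µA through a 10 kΩ resistor and look for 1 V on a scope. If it's missing, check the trigger, output switch and range.
- If the output is good, look for a broken lead or a bubble or crust on the electrode tip, then swap the electrode.

Turn back down to your usual current before retesting, and use a fresh slice if the early field response doesn't return with the artifact.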